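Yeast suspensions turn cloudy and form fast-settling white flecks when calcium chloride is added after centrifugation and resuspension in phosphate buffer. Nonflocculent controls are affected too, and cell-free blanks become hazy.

The flecks are almost certainly calcium phosphate. It precipitates at millimolar concentrations, especially around neutral pH and above, and the hazy cell-free blanks show that yeast aren't needed. The precipitate can also drag cells down, making nonflocculent controls look positive.

The fix is to take phosphate out of the washes and the assay:

1. Make 50 mM sodium acetate, pH 4.5. If you need a higher pH, use MES near 6 or HEPES near 7. Avoid citrate, which binds calcium.

2. Harvest fresh cells at about 2,000 g for three minutes and wash in 50 mM EDTA, pH 8, to disperse existing flocs.

3. Wash twice with deionized water to remove EDTA and phosphate carried over from the medium.

4. Resuspend in acetate buffer at a consistent density, such as an OD600 of 2, and take a starting reading.

5. Add calcium chloride to 5 to 10 mM, rock for five minutes, and let the tubes stand for ten.

6. Sample at a fixed depth and dilute into EDTA before reading. After correcting for dilution, the percentage drop in OD is the percentage settled.

Before using any cells, add your calcium stock to the old buffer, the new buffer and plain water. Only the phosphate should cloud. If the others do too, remake the stock and buffer with fresh deionized water in clean plasticware, since carbonate or detergent residue can also precipitate calcium.

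In the next run, include a cell-free blank, a calcium-free sample and your nonflocculent strain. The blank should stay clear and both cell controls should remain mostly suspended. To confirm real Flo-type flocculation, check that about 0.5 M mannose inhibits it. EDTA won't make that distinction, because it both disperses flocs and dissolves calcium phosphate.

Repeat any measurements made in phosphate, as subtracting a blank can't correct for trapped cells or lost free calcium.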